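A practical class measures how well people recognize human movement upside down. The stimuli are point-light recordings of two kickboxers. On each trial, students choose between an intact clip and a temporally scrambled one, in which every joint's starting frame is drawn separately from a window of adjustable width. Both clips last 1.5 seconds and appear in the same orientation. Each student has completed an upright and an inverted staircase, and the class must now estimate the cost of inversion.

Before interpreting such thresholds, establish what the scrambling does to a limb. Trouble arises when each arm or leg is shifted in time as a unit. Upright and inverted thresholds then come out about equal, probably because a figure with intact limbs still looks human and inversion harms both alternatives alike.

In this class, every joint receives its own starting frame. Shoulder, elbow and wrist already fall out of step, so the stimuli are suitable and the ordinary analysis applies.

1. Express scrambling strength as k = (W − S)/S, where S is 1.5 seconds and W is the window containing all shifted segments.
2. Fit proportion correct against k for each student and orientation, with chance fixed at 50 percent.
3. Read off the thresholds at 75 percent correct.
4. Divide each student's inverted threshold by the upright one, and summarize the ratios with a confidence interval.

A ratio reliably above one indicates an inversion cost, and roughly two is a reasonable expectation. The class can report its estimate from the data already collected.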